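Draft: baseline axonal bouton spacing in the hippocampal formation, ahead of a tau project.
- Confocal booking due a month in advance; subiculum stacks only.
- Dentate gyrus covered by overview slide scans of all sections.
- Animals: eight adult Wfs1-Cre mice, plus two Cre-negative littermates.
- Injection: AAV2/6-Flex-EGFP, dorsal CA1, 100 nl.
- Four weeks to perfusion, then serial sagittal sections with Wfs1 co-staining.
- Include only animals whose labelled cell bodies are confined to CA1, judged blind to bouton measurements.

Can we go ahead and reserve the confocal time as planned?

Dorsal CA1 pyramidal cells send a dense projection to the subiculum, so that is where a Cre-dependent label in Wfs1-positive CA1 neurons should provide plenty of measurable axon. The dentate gyrus gets only slide scans, which will not resolve bouton spacing reliably. Does that unequal treatment lose anything? It would if a substantial population of labelled axons ran there, but CA1 pyramidal cells are not expected to supply one.

Could other neurons pick up the label? Wfs1 is also expressed in entorhinal layer II, including cells that project to CA1, and AAV6 can travel retrogradely from terminals. Some animals might therefore carry entorhinal axons as well as CA1 axons, and a bouton count would not distinguish them. However, retrograde expression would also fill the parent cell bodies. Serial sagittal sections, all scanned, should reveal those cells, and the animal would fail the inclusion rule. The same applies to virus spreading into the subiculum and labelling local neurons. Because inclusion is judged blind, the spacing results cannot steer those exclusions.

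What about expression without Cre? The two negative littermates should expose appreciable leak, while Wfs1 co-staining shows whether the labelled cells are the intended population. Injection strength will also vary between mice, but spacing is measured along individual axons, so it depends little on how many are labelled. Four weeks is a reasonable interval for EGFP to fill such a short projection.

There remains a risk that exclusions leave fewer than eight animals. The small injection volume limits local spread, and losing a mouse would reduce the number of stacks without changing where they should be taken. Waiting for histology before booking would add a month with little prospect of a different imaging plan.

The animals that qualify will have CA1 axons in the region chosen for high-resolution imaging. Reserve the confocal time as planned, for subiculum stacks only.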